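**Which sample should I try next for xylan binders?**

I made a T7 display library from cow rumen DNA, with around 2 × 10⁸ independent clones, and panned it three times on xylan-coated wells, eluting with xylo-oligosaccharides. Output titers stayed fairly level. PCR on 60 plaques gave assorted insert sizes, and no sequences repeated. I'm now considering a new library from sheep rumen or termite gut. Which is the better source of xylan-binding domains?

**Best answer**

Carbohydrate binders on T7 may gain only 10- to 15-fold per round once regrowth is included. At 15-fold, a unique clone in your library would now be near one in 60,000. Detection probability is 1−(1−f)^N for fraction f and N plaques, so you had about a 0.1% chance of seeing it. It would not noticeably change the titer either.

Keep your cow library and continue from the third pool to round eight. The required total is log(target odds / starting odds) / log(E), where odds means f/(1−f) and E is the gain per round. Getting from 5 × 10⁻⁹ to 10% works out at 6.2 to 7.3 rounds.

That E has little evidence behind it and may differ on xylan. You can check it by mixing a known binder with insertless phage and tracking its share by plaque PCR.

Store each round, alternate 3% BSA and 5% skim milk every two rounds, and sequence repeating bands. Expect few winners, and confirm them as purified proteins. Extra rounds won't recover anything that competitors outpace.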